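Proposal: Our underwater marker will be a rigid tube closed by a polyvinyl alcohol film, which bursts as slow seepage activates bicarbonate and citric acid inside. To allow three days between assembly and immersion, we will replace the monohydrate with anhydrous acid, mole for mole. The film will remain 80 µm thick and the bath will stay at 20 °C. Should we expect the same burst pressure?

Review: One might fear a change in gas yield, but equal moles rule that out. The rate may change, though, and it acts on a window whose strength is unlikely to last in water. When resistance is falling as pressure climbs, a slower climb ends at a lower peak.

With so little seepage, the hydrate's water may help get the reaction going. I therefore suspect that anhydrous acid will give later, weaker bursts, which you might put down to faulty film. Drying the acid lowers burst pressure by some 60% in lacquered gelatin capsules, probably through outlet softening, but that figure may not carry over.

Before substituting, log pressure against time for at least five tubes with each acid. If the anhydrous ones open later and lower, retain the monohydrate, try assembling and foil-sealing at 15–19% relative humidity, and retest after three days. Should anhydrous acid prove essential, keep water off the film until pressure has built.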